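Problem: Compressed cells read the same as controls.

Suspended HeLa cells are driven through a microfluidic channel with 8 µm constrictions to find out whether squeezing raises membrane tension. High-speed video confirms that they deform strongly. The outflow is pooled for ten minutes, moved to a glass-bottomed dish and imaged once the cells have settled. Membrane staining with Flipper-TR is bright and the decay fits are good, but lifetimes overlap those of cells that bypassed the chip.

The usual practice is to image the cells alive, but collection and settling give them time to recover, and about ten minutes can erase the response. Fixation tends to be dismissed because the probe is reversible and most lipids stay mobile in paraformaldehyde. Nevertheless, cells stained alive and fixed while perturbed can retain a higher lifetime. The delay between squeezing and fixation matters most.

1. Before the run, incubate live cells with 1 µM Flipper-TR for 40 minutes at 37 °C.
2. Put stained control cells in full-strength and half-strength phosphate-buffered saline, about 274 and 137 mOsm. Fix the pair while the diluted sample is still swollen, preferably maintaining each buffer's strength.
3. Fix one experimental aliquot untreated, one within about a minute of compression, and one after ten minutes of recovery. Avoid pooling live outflow, and refine the recovery interval with a time course.
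4. Use 4% paraformaldehyde for 15 minutes at room temperature for every group, followed by two rinses.
5. Let the cells settle on poly-L-lysine-coated glass. Image each at its equator, with the same wait after fixation for all groups.
6. Fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) per cell and record the component carrying most photons, usually the longer. Shifts may be only tenths of a nanosecond. Examine the maps for patches hidden by averaging.
7. Confirm that swollen cells exceed isotonic cells and that recovered cells approach baseline. If the osmotic pair overlaps, a null result cannot be interpreted, so fix sooner or find a way to image live.

Report changes relative to identically fixed controls as consistent with altered tension, remembering that lipid composition also affects lifetime. Do not apply live calibrations. The evidence is limited to one cell line, and the fraction of signal preserved is unknown. Staining after fixation, permeabilization, other fixatives and long storage are unvalidated.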